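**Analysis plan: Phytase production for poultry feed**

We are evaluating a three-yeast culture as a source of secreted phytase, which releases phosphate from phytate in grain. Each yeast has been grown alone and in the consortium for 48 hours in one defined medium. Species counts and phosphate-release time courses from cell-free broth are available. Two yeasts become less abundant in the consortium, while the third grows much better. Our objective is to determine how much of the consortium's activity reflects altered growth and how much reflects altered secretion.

**Rationale.** Accumulated enzyme may stop rising as a population grows. Multiplying monoculture output per cell by consortium counts could therefore understate the two declining yeasts' contributions and greatly overstate the third's, suggesting interactions where none exist. Our main effort will go into measuring each yeast's response to its own density.

**Assay validation.** We will use initial rates, because fractions of phytate consumed are not additive. Mixed monoculture broths must give the sum of their dilution-corrected rates. If the enzymes act synergistically or destroy one another, this analysis will not proceed.

**Calibration.** All three yeasts, including the vigorous ones, will be grown alone to final densities bracketing their monoculture and consortium counts. Starting substrate and the 48-hour harvest will stay fixed.

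The weak grower will receive graded doses of each partner's spent medium, beginning around 1:40 to 1:10. We will ultrafilter these media with a cutoff well below the enzymes' size and verify that they are inactive. If different donors produce different curves, we will report that density alone does not determine output.

**Fitting.** For each yeast, we will fit Vᵢ(n) = uᵢn/(Kᵢ + n), where n is final density, uᵢ is maximal activity and Kᵢ is the density giving half of it. Support for this form is limited to a few starch-degrading bacteria, so we will also test a line through the origin.

**Predictions.** We will calculate P = ΣVᵢ(nᵢ,mix) and S = ΣVᵢ(nᵢ,alone), checking S against the summed monoculture measurements. That plain sum will appear beside every prediction. The curves may not predict better, but they allow us to isolate the effect of growth.

**Reporting.** With O denoting observed activity, P − S will estimate the population effect and O − P the apparent secretion change. Both will be reported, since they may partly cancel, with intervals incorporating fitting and counting errors. An O below one yeast's predicted contribution will indicate that this yeast supplied less than expected. Regulatory explanations will remain provisional because calibration error also enters O − P.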